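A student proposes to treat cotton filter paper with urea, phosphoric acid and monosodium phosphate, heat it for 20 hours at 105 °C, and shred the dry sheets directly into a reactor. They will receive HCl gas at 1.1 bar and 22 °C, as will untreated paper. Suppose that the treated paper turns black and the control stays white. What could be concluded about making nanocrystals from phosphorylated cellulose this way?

Model answer: The comparison sets an unpurified reaction mixture against a clean starting material. Any difference could therefore arise either from the intended modification or from substances remaining beside it, and this control cannot separate the two.

The modification here is bound phosphate, but after 20 hours the sheets probably also hold much undecomposed urea. Incompletely cured cotton cellulose is known to blacken rapidly and irreversibly in HCl gas despite looking dry and white. Urea or its products are the probable cause, although neither the mechanism nor the amount needed is known. Concluding that phosphorylated cellulose cannot withstand the gas would mean abandoning a workable route.

The result would show only that this preparation is unsuitable. The student should repeat it with fresh paper, weighing during a ventilated cure at 105 °C. Heating must cover both the linear mass loss, lasting roughly 36 hours, and the slower loss that follows, for two to three days in all, though thin sheets may shift these times. Once the curve is almost flat, a small piece should be exposed. Its color should deepen only slightly, and blackening would call for longer curing.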